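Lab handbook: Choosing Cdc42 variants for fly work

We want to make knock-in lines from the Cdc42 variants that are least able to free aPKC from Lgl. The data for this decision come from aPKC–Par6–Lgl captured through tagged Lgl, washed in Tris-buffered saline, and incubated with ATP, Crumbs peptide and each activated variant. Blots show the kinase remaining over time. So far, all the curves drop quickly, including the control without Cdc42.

Do not rank variants from these curves. Washing can strip ADP from the stalled kinase, letting ATP bypass the slow exchange that regulators appear to control. Even an inactive variant then looks effective.

1. Move the beads into 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂, since magnesium supports nucleotide binding.
2. Preload with 10 µM ADP, lengthening the incubation until ATP-only release stops falling. This step matters most, because it restores the barrier. Keep an unloaded control.
3. Avoid further nucleotide-free washes, which could empty the pocket again.
4. Add 100 µM ATP, 100 µM GTPγS, 100 µM Crumbs peptide and 1.4 µM variant. Include ATP-only, no-Cdc42 and parental active Cdc42 controls. Hold the ADP:ATP ratio constant, because the two compete.
5. Sample over 15 minutes at 16 °C, since a late endpoint hides rate differences.
6. Normalize kinase to Lgl and time zero, then rank variants by release above the no-Cdc42 control.

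ADP occupancy is only inferred here, so measure its dissociation before calling a variant defective in exchange.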